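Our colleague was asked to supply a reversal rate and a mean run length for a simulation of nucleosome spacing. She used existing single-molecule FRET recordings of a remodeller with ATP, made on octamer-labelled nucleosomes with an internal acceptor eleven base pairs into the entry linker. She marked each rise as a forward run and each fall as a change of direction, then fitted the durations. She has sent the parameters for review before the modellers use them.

These parameters could give the simulated enzyme short runs and frequent reversals that it does not naturally have. The acceptor has to enter the tightly wrapped core and may block progress, so a fall could mark a failed attempt. Moreover, binding without ATP can cause about half the rise, with resets just as common. Hold the numbers until the following work is done.

1. Most importantly, assay sliding on a native gel using the exact imaging substrate, an unlabelled version and an exit-labelled version. Keep linkers and reaction conditions the same. Compare product positions and the ratio of product intensity to total nucleosome intensity.

2. Collect traces in four conditions: no enzyme, enzyme alone, enzyme with a non-hydrolysable ATP analogue, and enzyme with ATP. Select one octamer labelling class and remove blinking and bleaching events. Only peak heights and reset frequencies above the controls can be assigned to hydrolysis.

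3. Reexamine the falls. Gradual climbs that repeatedly end in a jump to the initial value favour slippage over travel beyond the octamer dye.

4. If the label reduces sliding, withdraw both parameters. Say that DNA is drawn inward and that resets may be dye-induced. Measure productive steps with an exit-side dye, leaving the entry linker long, because a very short one may allow only binding-sized changes.

5. Try another dye or attachment and see whether gel sliding and resets change together. Simply moving the dye outward will not settle matters, since obstruction and continued translocation both predict a similar, later peak.

Obstruction has support from only one enzyme and label position, its steric cause is unproven, and other laboratories' findings vary. Her own controls must therefore decide. Normal sliding with ATP-dependent resets would leave true reversal or passage beyond the octamer dye plausible. Until then, the modellers should be told about both the label and binding caveats.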